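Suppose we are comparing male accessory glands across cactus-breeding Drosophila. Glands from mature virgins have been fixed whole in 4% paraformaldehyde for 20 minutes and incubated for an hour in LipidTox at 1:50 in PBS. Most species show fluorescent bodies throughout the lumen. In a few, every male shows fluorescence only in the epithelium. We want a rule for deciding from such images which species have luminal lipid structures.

Puncture and restain glands from every dark species before scoring it. The reason follows from how fluorescence arises. Roughly,

signal above background = lipid amount × dye access × detection efficiency.

A zero product does not reveal which factor is zero. Bright relatives show that the reagents and microscope work, but access depends on each species' own wall. Epithelial fluorescence shows only that dye arrived at that wall. Additional males share its properties, so averaging cannot separate access from amount.

Opening the gland supplies access, provided you image near the hole. It could also reduce the amount, so verify by transmitted light that secretion remains, and puncture a positive species in parallel.

Detection might still fail for one particular dye. Therefore stain other opened glands with LysoTracker Deep Red, which labels these bodies without being lipid-specific, and inspect them by differential interference contrast, which needs no dye.

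The rule follows. Luminal bodies staining for neutral lipid mean present. Exposed contents negative with both dyes, with no similar bodies visible, mean absent. Everything else is unknown.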